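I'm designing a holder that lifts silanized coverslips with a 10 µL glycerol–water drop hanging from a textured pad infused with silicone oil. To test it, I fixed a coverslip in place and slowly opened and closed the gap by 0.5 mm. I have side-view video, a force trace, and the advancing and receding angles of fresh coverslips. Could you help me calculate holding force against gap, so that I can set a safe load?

Oil from an infused surface can travel over a drop and collect on the opposite solid as a ridge that pins the contact line. Your pad's texture holds a lubricating film, but the coverslip may be only partly wetted by oil. The pad end then does nearly all the sliding, while the glass end responds by changing its angle. Expect roughly double the dry angle range, with no advancing or receding plateaus. Forces calculated from your fresh coverslip angles could therefore be wrong, so establish the real angles first.

1. Inflate and deflate a sessile drop on a coverslip before and after oil reaches it. A wider angle range indicates ridge pinning. Estimate the oil's own angle too, since a finite value means incomplete wetting.
2. Extract angle and contact radius separately at both plates in every frame. Look for a nearly fixed radius on the glass, with an angle that falls on stretching and recovers on compression.
3. Dye the oil to confirm transfer, because the ridge may be too small to see.
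4. Measure the tension γ of an oil-cloaked pendant drop. It can be about a quarter below the clean value.
5. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using the measured apparent angle θ, contact radius R and signed principal curvature radii at one plate. Negative values mean attraction.
6. Compare this with your force trace in both directions, and set the load with a margin below the weakest verified attraction in your working range.

Keep the pad on top during these tests. That orientation tends to increase force hysteresis, probably because gravity helps oil across. The ridge explanation is indirect and rests on one combination of materials moved slowly, so repeat the force check at your actual lifting speed.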